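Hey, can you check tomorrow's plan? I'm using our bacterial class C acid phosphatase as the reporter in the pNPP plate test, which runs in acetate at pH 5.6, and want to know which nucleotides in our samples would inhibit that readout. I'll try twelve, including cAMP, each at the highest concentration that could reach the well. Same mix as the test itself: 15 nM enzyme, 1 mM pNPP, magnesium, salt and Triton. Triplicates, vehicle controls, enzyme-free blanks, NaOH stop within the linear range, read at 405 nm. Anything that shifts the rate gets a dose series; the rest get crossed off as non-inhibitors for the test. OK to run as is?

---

You want to know whether these nucleotides change the pNPP signal in your test, and you are measuring that signal in the same mix, so there is very little to extrapolate.

My first thought is that class C acid phosphatases hydrolyze many nucleoside monophosphates, so some of your compounds may be competing substrates. That would muddy a mechanistic claim, but competition still lowers nitrophenol production, which is exactly the interference you want to find. A nucleotide could also be consumed during the incubation, but with the same enzyme concentration and your usual timing, it would be consumed in the real test too.

Could 1 mM pNPP outcompete a weak inhibitor? It could, but then that compound is equally harmless in your test, and you are trying the highest concentration that can reach the well. The same reasoning covers cAMP, whose behavior I would not guess from the other nucleotides, and any magnesium chelation by triphosphates. Whatever they do under these conditions is the relevant result. An apparent increase in rate would also be caught, since you follow up shifts in either direction.

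On the optical side, nucleotides absorb in the ultraviolet and negligibly at 405 nm. The enzyme-free blanks cover spontaneous pNPP hydrolysis, the vehicle controls cover the solvent, and stopping in the linear range keeps substrate exhaustion from hiding inhibition. Triplicates should reveal any effect large enough to matter in a routine plate test.

Yes, run it as is. I am confident that the design answers your question, and compounds that leave the rate unchanged can be crossed off for this test at those concentrations.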